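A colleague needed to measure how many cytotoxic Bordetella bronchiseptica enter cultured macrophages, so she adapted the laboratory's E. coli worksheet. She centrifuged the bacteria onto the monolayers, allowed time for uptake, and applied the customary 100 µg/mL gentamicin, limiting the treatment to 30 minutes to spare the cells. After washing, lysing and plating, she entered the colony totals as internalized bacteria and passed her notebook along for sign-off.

These totals cannot yet be called internalized. Genuine recovery may be merely 0.01% of the inoculum, an amount easily exceeded by surface bacteria that outlast an enteric dose. She should repeat the work at around 1 mg/mL. Because that concentration is only provisionally supported, she should first treat whole inocula without macrophages across a dose series for 30 minutes, wash, and plate them entirely. The lowest reliably colony-free dose is her working concentration. She should also drop the centrifugation, which accelerates injury and lets antibiotic reach the bacteria she wants counted.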